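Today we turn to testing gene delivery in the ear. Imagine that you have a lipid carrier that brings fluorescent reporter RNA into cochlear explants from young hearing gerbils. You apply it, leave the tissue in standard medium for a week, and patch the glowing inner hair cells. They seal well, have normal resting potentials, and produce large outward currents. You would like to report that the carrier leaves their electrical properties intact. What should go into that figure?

The figure needs each current shown separately, because a large total tells you little. These cells can be recorded for at least eight days, but they become less mature as they sit there. Ordinary medium contains about a millimolar of calcium, which shuts most resting transducer channels. Deprived of that steady depolarisation, the cells lose fast BK current by around day 5. Your large outward current is probably the slow delayed rectifier.

Meanwhile, the immature inward rectifier I_K1 comes back, at roughly 100 pA by day 8. It can replace the mature KCNQ4 current with little voltage change, so resting potential proves little too.

How can you test for damage to BK if none remains? Keep more of it by bringing free calcium down to 40 µM, as in endolymph, using about 2.2 mM HEDTA. That raises resting transducer current. Step from −84 to −25 mV and read BK at 0.7–1 ms, then hyperpolarise from −64 mV to reveal I_K1. These timings rest on few cells, so check them with fresh tissue and carrier-free cultures of equal age.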